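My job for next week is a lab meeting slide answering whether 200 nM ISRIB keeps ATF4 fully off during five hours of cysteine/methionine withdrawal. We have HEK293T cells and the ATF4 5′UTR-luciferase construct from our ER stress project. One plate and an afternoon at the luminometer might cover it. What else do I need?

The stress here is sulfur amino acid withdrawal, so the construct's good record under ER stress doesn't carry over. In these starved cells, ISRIB wipes out the small luciferase rise while some induced ATF4 protein remains. Nobody knows why. I therefore need to blot endogenous ATF4 in our cells at five hours, fed and starved, with and without drug. I'll also run tunicamycin with and without ISRIB to show that our stock works. Whether my slide says "fully off" will be decided by the starved lanes.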